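Things that we call switched off are often merely turned down, and a sensitive readout can make a lot of what is left. Take an adrenaline receptor with a mutation said to uncouple it from signalling. Overexpress it, and cells still give a substantial calcium response, probably because abundance and amplification let very little working receptor go a long way.

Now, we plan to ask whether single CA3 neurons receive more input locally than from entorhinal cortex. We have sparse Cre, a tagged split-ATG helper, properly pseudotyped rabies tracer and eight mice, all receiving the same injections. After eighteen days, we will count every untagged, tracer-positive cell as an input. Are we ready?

Notice that we trust a disabled component to contribute nothing, although a sensitive response could magnify its remainder. Our crippled receptor is the helper without Cre, and our amplifier is the tracer. A trace of TVA receptor probably admits it while the tag stays invisible. These impostors appear near the injection only, and can rival one starter's local inputs, so local input could win falsely.

So, not yet. Add several mice without Cre, matching batches, doses, coordinates, sampling and those eighteen days. Check that their entorhinal cortex is clean, and subtract their mean from local counts alone. Then subtract the highest control count instead, and claim a local majority only if it still holds.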